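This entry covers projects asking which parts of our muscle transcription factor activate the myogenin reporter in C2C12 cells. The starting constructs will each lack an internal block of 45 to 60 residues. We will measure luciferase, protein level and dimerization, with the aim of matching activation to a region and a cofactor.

Follow every inactive block deletion with small deletions, fragments and replacements before naming a region or cofactor. An expressed mutant that retains another function can still lose an activity lying in intact adjoining sequence. One activity of adenoviral E1A behaves this way in reporter assays in one cell line, so we check ours.

1. Delete 10 to 25 residues at a time through the block and both flanks, skipping nothing, because the activity may lie outside it. Run wild type and empty vector for comparison. Mutate surface residues in compact folds, which even short deletions can wreck.

2. Shorten from both ends and test fragments without the block, because a working one shows it is nonessential. Tag them and verify specificity, since epitopes and selectivity can be lost. Failure is inconclusive.

3. Replace inactivating short deletions with length-matched scrambled sequence, especially in linkers, because shortening alone can inactivate. Assay each function. Survival suggests spacing, whereas failure with normal expression and localization suggests sequence matters.

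4. Combine the evidence, since single mutants mislead. When only a flanking deletion fails and a working, specific fragment includes that flank, assign activation to the flank.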